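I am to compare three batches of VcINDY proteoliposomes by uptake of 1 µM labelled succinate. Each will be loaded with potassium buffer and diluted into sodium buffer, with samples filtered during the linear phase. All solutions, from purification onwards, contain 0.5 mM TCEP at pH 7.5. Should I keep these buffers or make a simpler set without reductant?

The obvious worry is that the sodium gradient will run down, but sampling in the linear phase covers that.

I also notice a supporting ingredient in large excess over the substrate. Enough of such an ingredient can turn a slight side effect into a dominant one, as when strong phosphate buffer deepens the inhibition of bacterial growth by organic acids. TCEP has three carboxylates, and at 5 mM it abolishes succinate uptake by VcINDY, probably by binding it. All three batches would look dead.

But that takes a sufficient dose. Mine is 0.5 mM, which does not inhibit this transporter at this succinate concentration, and nothing stronger carries over from purification. New buffers would gain me nothing. I will keep the existing ones and compare initial rates.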